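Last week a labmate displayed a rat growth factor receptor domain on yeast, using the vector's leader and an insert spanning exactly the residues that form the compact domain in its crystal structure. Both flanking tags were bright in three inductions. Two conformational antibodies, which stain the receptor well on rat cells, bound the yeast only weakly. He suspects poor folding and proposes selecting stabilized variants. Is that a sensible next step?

Yes, it is. Boundaries deserve suspicion when an insert carries a native signal peptide or a hydrophobic membrane-proximal stretch outside the fold, which can depress both tags along with antibody binding. His insert contains only the folded domain, and his bright tags agree with that, so there is nothing to trim. He should mutagenize it at about three nucleotide changes per gene and sort for conformational binding relative to display. He can then check hits with an antibody not used in sorting, a heat denaturation curve, and size-exclusion chromatography of soluble protein.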